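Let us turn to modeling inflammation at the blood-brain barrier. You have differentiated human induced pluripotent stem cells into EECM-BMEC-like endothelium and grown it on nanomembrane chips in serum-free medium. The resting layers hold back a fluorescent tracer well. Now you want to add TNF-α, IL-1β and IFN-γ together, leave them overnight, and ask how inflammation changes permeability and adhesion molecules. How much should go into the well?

Far less than you would guess. The nanograms per milliliter used on other endothelia can strip these cells away, leaving you to measure bare membrane. Roughly 10 picograms per milliliter of each cytokine activates them, 25 disrupts most barriers, and 50 to 100 causes cell loss.

So try 0, 1, 10, 25, 50 and 100 pg/ml, always from the same side. Then, above all, establish that the cells are still there. Scan each entire membrane alive by phase contrast, because after fixation you will be tempted to blame holes on staining. Record ruined chips as outcomes.

Next, measure lucifer yellow passage for an hour and correct for coated, cell-free chips, since a complete layer can still leak. Up to 0.6 × 10⁻³ cm/min is tight, and above 1.5 × 10⁻³ is disrupted. For activation studies, choose a dose that raises ICAM-1 over same-day controls while preserving coverage and nuclear counts.

These landmarks come from one line on one platform, and the reason for the sensitivity is untested. Your own dose series has the final say.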